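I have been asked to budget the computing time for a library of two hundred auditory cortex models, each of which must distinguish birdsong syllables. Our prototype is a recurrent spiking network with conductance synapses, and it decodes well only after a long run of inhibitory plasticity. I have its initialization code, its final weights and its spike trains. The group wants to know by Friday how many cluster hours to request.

The budget depends on whether every model needs its own training. Plasticity may help mostly by strengthening inhibition until firing becomes asynchronous and irregular, and I could set that strength directly.

My first thought is to shuffle the prototype's weights and see whether decoding survives. But learning fits inhibition to each neuron's drive, and shuffling can leave strongly driven cells with too little. Decoding could collapse even if an untrained network would do the job. I need to build that network.

First, I will compute the balance before and after training:

g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|).

G is mean peak conductance including weights, τ is synaptic decay time, V_rest is the resting potential, and V_I and V_E are reversal potentials.

Next, I will draw fresh weights from the initial distribution, since sampling the learned one would amount to another shuffle. I will multiply inhibition by g_trained/g_initial, keep the inputs, and switch plasticity off. Had excitation changed much, I would consider matching each connection type's mean.

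Then I will compare its rates, interval variability, pairwise correlations and leading principal components' variance with the prototype's during song input. My rough guides are rates under 20 Hz, coefficients of variation of 0.8–1.5, and correlations under 0.05. If the regimes differ, I will sweep g and choose by these statistics. I will also inspect a copy shuffled within connection types.

Finally, I will refit readouts for all four frozen networks and calculate F = (trained − matched) / (trained − initial) from held-out accuracies, with intervals across seeds. Shuffled accuracy below initial accuracy would warn of damage.

If F is near zero, I can budget for rescaled random networks. If training wins despite comparable dynamics, I should budget for training. Support for this shortcut is narrow, and sequence memory may need structure, so I will include our hardest syllables before requesting hours.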